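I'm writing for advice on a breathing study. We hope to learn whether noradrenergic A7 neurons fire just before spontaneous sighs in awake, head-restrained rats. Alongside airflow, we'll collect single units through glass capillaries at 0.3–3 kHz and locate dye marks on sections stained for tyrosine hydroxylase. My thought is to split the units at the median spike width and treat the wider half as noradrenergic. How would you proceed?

I would sort on the spike's proportions. Putative noradrenergic and ordinary spikes overlap in width in rat A7, so a median split would mix them. Adding a notch requirement would exclude most of your targets. What sets those cells apart is an unusually delayed trough for their first phase.

Before aligning anything to sighs, average each unit's identically filtered spikes, main peak up. Starting at the same onset, measure the time to the trough and the time to the post-peak baseline crossing, and divide the former by the latter. If ordinary units aren't close to 1.5, inspect your landmarks and filter.

Shortlist units above about 1.7, a guide value that you should adjust to the gap in your own histogram. Use units that fire evenly near 1 Hz among stained neurons to judge the separation. If plain trough time does as well, use that, and if neither divides them, go by site and firing.

A few other cell types may reach the shortlist, so finish with the dye marks. Take forward as putative noradrenergic the units among tyrosine hydroxylase-positive neurons, citing slow, regular discharge as further evidence.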